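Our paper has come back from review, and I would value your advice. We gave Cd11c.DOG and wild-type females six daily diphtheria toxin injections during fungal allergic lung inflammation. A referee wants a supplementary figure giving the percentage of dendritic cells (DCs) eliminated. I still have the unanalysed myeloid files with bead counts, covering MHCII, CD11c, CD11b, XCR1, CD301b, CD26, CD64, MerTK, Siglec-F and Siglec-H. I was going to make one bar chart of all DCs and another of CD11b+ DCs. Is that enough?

Those two charts could both show no reduction even if your treatment was effective. Several days of CD11c-directed depletion in inflamed lung can leave more CD64+ inflammatory DCs than controls have, enough to obscure every conventional DC lost from either gate.

Reopen the files and remove macrophages using MerTK and Siglec-F together with CD64, keeping CD64+ DCs. Then build three panels.

The first is the referee's answer. Show numbers and proportions of XCR1+ conventional DCs and CD11b+ CD26-high CD301b+ (Mgl2+) conventional DCs, with thresholds taken from inflamed wild types. For each, quote 100 × [1 − (mean Cd11c.DOG number / mean wild-type number)].

In the second, stack all non-overlapping subsets, including CD26-low CD64+ inflammatory DCs and the ungated remainder, so readers see what makes up each total. This also tests whether your mice show the offset, which has not been widely replicated.

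In the third, show plasmacytoid DCs and alveolar macrophages, which active toxin should reduce.

If these support depletion, report altered DC composition with fewer alveolar macrophages.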